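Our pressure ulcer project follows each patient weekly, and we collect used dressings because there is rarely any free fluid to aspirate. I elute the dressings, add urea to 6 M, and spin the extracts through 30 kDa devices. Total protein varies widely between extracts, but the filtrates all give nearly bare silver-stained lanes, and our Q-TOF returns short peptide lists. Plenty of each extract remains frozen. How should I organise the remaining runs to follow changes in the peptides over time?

Settle the extraction before running the time course. Dressing extracts face the same difficulty as aspirated fluid: with only urea present, many peptides never reach the filtrate. That can explain both the bare lanes and the short lists, and a different instrument would not undo it. RapiGest or trifluoroacetic acid added before filtration improves the yield, probably by reducing binding to large proteins or the membrane, although that explanation is unproven.

1. Select one plentiful extract and prepare three aliquots, each containing 280 µg of protein in 100 µL.
2. Give each 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. Include RapiGest at a final 0.05% in one and trifluoroacetic acid at 0.1% in another. Keep the last as the urea control.
3. Leave them at room temperature for 30 minutes.
4. Rinse 30 kDa regenerated cellulose filters with buffer, load the mixtures, and spin for 30 minutes at 10,000 g. Wash through with 100 µL of the corresponding buffer and pool each wash with its filtrate.
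5. Run about 22 µL of each on a 10–20% Tricine gel next to 1 µL of unfiltered extract, and silver-stain. If an additive fills out the lane, your earlier preparations were limited by extraction.
6. Acidify 80 µL of each filtrate with 5 µL of 10% formic acid, clean up on StageTips, and inject without digestion.
7. Search with nonspecific cleavage, variable methionine oxidation and deamidation, and a 1% false discovery rate.
8. Pick the buffer by unique peptides, because protein counts can mask the difference. Use it for every visit, redoing earlier visits if the buffer changes.

Replicate both preparations and injections before claiming that a peptide disappears between weeks, since duplicates may share only a little over half their identifications. These conditions rest on limited evidence and do not establish absolute recovery. Your three aliquots will show how much they help with your dressings and your Q-TOF.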